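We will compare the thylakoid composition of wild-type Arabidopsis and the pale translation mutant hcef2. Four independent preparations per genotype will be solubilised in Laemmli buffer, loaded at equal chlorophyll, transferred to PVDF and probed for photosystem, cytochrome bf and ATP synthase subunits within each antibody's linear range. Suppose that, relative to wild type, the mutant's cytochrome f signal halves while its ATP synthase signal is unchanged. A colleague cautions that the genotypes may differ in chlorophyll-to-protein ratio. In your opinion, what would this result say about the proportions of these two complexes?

Let's write down what each band measures. Its signal is the amount of that subunit per chlorophyll, times the chlorophyll loaded, times a factor for transfer and antibody response. When we divide mutant by wild type for the same antibody, within its linear range, that last factor drops out. We are left with 0.5 for cytochrome f and 1.0 for ATP synthase, both per chlorophyll.

Now we can take up the colleague's point. A pale mutant may well have less chlorophyll per protein, so its lanes could contain substantially more protein. Suppose they contain 1.5 times as much. Per protein, cytochrome f would then be at 0.33 of wild type and ATP synthase at 0.67. But when we divide one by the other, we still get 0.5. Both complexes come from the same sample, so any loading factor cancels, whatever its size. It would matter only if the extra protein distorted transfer or detection of one subunit about twofold relative to the other, which is unlikely with signals in the linear range.

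We should also ask whether a subunit represents its complex, since a translation mutant could leave some subunits without partners. Unassembled cytochrome f is generally kept low by reduced synthesis and degradation, and unattached ATP synthase subunits are largely lost with the soluble fraction. We would need about half the mutant's ATP synthase signal to come from unassembled material to erase the difference, and nothing here suggests that.

So we would conclude that the mutant's thylakoids have about half as much cytochrome bf per ATP synthase as wild type, or equivalently twice as much ATP synthase per cytochrome bf. The colleague's caution limits claims that ATP synthase is unchanged per protein or per leaf area, but it leaves this change in proportions intact.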